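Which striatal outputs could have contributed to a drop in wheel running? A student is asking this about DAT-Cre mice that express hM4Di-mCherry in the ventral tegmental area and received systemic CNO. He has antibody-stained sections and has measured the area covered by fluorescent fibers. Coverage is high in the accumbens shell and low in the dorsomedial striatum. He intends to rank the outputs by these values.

Visible fibers roughly equal transduced axons multiplied by the fraction carrying detectable receptor. That fraction is unknown and may vary regionally, even after amplification. Low coverage therefore means either few axons or little receptor per axon. Somatic inhibition requires no axonal receptor, so invisible axons can lose output too.

It follows that mapping needs a label independent of receptor trafficking. Express unfused mCherry under matched conditions, verify similar cell-body populations, and stain and image identically. Count any wider territory as potentially inhibited. No established correction factor converts his existing values into a ranking.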